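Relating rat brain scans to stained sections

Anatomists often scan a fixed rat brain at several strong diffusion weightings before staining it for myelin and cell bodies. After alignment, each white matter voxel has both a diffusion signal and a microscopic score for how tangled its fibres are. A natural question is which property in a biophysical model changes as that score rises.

Answering requires multiple regression. Fit each shell's spherical mean and anisotropy as Y = Xβ, where X holds an intercept and every stain's centred density and dispersion. Compare the myelin dispersion coefficients with simulated changes in each model parameter.

Tangled regions often contain less myelin. Tangling and axon loss reduce anisotropy alike, differing mainly in a slight mean shift that tangling cannot produce. Used alone, the score inherits that shift and masquerades as axon loss. How widely this occurs is uncertain, so check the stain correlations and whether the adjusted mean slopes approach zero.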